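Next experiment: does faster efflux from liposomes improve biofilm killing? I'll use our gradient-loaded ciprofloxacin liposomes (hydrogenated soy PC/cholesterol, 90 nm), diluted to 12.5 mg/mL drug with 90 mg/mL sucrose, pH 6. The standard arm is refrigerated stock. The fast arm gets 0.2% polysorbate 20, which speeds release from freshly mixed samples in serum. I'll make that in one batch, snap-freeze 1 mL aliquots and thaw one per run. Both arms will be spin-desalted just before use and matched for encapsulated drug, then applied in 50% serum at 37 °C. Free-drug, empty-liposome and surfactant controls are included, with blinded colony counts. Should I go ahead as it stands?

My evidence that polysorbate speeds release comes from freshly mixed samples, whereas the biofilms would receive material that has been frozen and thawed. I need to decide whether that is still the same formulation.

Freezing could rupture or fuse vesicles, although 90 mg/mL sucrose should give reasonable protection, and anything that leaks is removed by desalting before I match doses. The column could also strip some polysorbate, but dilution into serum already draws surfactant away, and the effect showed up there regardless. Direct action of polysorbate on the biofilm is covered by its own control. None of those would stop me.

The drug inside is harder to dismiss. Gradient loading packs ciprofloxacin into the vesicles at a concentration far above its ordinary solubility. It can stay supersaturated in the refrigerator, but ice formation concentrates it further and can nucleate crystals. The external sucrose may then preserve the vesicles nicely, each with a drug nanocrystal inside that persists after thawing. Crystalline drug has to dissolve before crossing the bilayer, so release could slow even with surfactant present. My fast arm might end up no faster than the standard, or actually slower.

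Would I notice? The crystals would travel through the spin column inside their liposomes and dissolve when I lysed a sample for assay, counting as encapsulated drug. The doses would match perfectly. Free-drug and empty-liposome controls would reveal nothing, and I could assign a difference in killing to faster efflux when the order was reversed. I can't be certain crystals will form, but these conditions make it a substantial risk, and only one arm faces it.

I'll drop the frozen batch and add polysorbate to refrigerated stock on each experimental day, using the mixing time that worked before. Before the first biofilm run, I'll measure release from both desalted arms in 50% serum at 37 °C. Once those curves separate in the intended direction, I can start the killing comparison.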